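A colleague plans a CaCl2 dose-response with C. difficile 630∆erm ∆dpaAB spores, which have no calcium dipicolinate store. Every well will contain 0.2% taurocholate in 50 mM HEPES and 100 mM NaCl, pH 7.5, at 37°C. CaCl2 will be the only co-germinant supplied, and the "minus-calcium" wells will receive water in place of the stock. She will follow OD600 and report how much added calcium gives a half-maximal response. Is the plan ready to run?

The baseline is the part worth reviewing, because a minus-calcium control can mislead when it is made by chelation. Spores of this background germinate in taurocholate and glycine without added calcium, even when they lack their store, yet EGTA begins to inhibit them at only 2–10 µM. Stripping out trace calcium disrupts every process that uses it, so a failure in EGTA cannot establish that calcium is needed as a co-germinant. Someone asking that question should use store-free spores in ordinary buffer and examine depletion separately, with an EGTA titration and equimolar CaCl2 add-back.

Her zero wells, however, are ordinary buffer topped up with water. Nothing has been removed by a chelator or resin, and every point on the curve shares the same background. Her claim also concerns only the calcium she adds. The baseline is therefore valid, and she needs no depletion series. Her doses should span the roughly 2–5 mM at which calcium gives a half-maximal response as the sole co-germinant. She should label the zero "no added calcium" and run the plate as planned.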